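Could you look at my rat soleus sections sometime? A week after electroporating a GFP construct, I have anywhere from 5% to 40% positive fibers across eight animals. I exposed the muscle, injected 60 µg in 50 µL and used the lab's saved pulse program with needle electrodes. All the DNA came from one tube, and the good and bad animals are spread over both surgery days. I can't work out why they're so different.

I can't see the sections here, but my best bet is that varying amounts of DNA stayed inside the soleus. It is thin, so a needle easily passes through it, and 50 µL can leak out or track along the fascia. One DNA tube and no day effect make the preparation an unlikely cause.

First check your sampling, because transfection is often concentrated around the needle track. Count whole cross sections at proximal, middle and distal levels in your best and worst muscles. If the ranking changes with level, sampling explains much of the spread. A narrow streak or positive rim suggests poor filling or leakage, while central nuclei and infiltrate in GFP-negative areas suggest injury and call for gentler pulses.

Next time, run a 30-gauge needle along the muscle's long axis, inject slowly as you withdraw, and pause before removing it. Practice with dye in a fresh cadaver, and if it leaks, use two deposits of about 15 µL.

Electrode placement is the other main suspect. Fix the needles in a spacer so they bracket the injected region, blot away pooled fluid, and pulse at the same short interval after injection, recording voltage and current. If your DNA is in sucrose and the program uses constant current, keep that interval to seconds, because sucrose's low conductivity strengthens the field only briefly. How fast this fades in rat soleus is uncertain, so check whether longer delays go with lower voltages. If coverage stays patchy, try hyaluronidase pretreatment for better spread or small plate electrodes for a more even field.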